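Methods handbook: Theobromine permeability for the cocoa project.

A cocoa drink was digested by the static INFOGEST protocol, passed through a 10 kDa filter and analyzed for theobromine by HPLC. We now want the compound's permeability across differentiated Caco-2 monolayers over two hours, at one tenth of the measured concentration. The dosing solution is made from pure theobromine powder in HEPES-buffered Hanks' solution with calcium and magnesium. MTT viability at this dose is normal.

Digest preparation becomes a barrier problem when the digest itself touches the cells. In that case, 10 kDa filtrate at 1:10 can lower transepithelial electrical resistance (TEER) despite normal MTT, and 3 kDa filtration is the better starting point. Laboratories differ on this, so anyone dosing digests should check it locally. Here, the cells receive pure compound in buffer, and the digest only supplied a concentration. Run the ordinary permeability assay without further ultrafiltration.

1. Warm the dosing solution and plain buffer to 37°C, because temperature affects both transport and resistance.
2. Wash the monolayers gently and let them equilibrate for about 20 minutes, so that they recover from handling.
3. Record baseline TEER and discard inserts below the lab's usual limit, since existing leaks would distort the result.
4. Add dosing solution apically and fresh buffer basolaterally. Keep buffer-only inserts as handling controls, and save some dosing solution to confirm the starting concentration.
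5. Incubate at 37°C with gentle shaking to reduce the unstirred layer above the cells.
6. Sample the basolateral side at 15, 30, 60, 90 and 120 minutes. Replace each withdrawn volume with warm buffer and account for the removed compound, so that cumulative transport is correct.
7. Read TEER again and compare its change with that of the controls, as in any transport assay, to confirm that the layers stayed intact.
8. Quantify theobromine by HPLC and calculate Papp = (dQ/dt)/(A × C0). Here dQ/dt is the transport rate, A is the insert area and C0 is the initial apical concentration. Use the early linear portion, because the gradient shrinks as compound crosses.
9. Measure what remains apically and total the recovered amounts to detect adsorption, cell retention or metabolism.
10. Report the value as the permeability of theobromine in buffer, since that is what the cells received.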